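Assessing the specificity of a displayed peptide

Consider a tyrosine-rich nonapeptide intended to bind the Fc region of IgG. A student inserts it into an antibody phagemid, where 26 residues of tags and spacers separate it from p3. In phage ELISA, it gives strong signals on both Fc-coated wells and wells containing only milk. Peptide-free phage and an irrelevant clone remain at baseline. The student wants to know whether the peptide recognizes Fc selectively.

These data cannot yet answer the question. A phage ELISA measures the whole fusion, and a selective hydrophobic peptide can adhere to blocked wells when paired with a long tagged linker. Negative clones lack that pairing, while additional blockers and decoy proteins merely re-examine it. The informative control holds the peptide constant and alters the linker.

The student should construct a fusion of signal peptide, nonapeptide, three alanines and p3, removing the tags and intervening amber codon by inverse PCR. Tags are unnecessary for anti-phage detection, and a longer spacer is justified only by loss of target binding.

Both fusions, and both peptide-free vectors, are then adjusted to the same virion concentration and titrated on Fc and blocker alone. This comparison must precede rejection of the peptide or construction of a library. Where background declines and Fc binding persists, the peptide is retained in the short vector. Where background survives, adhesion to plastic or blocker components should be examined.

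A retained peptide can be improved by fixing essential residues and randomizing permissive ones. An invariant first residue, glycine where tolerated, limits bias in signal cleavage. Two independent single-round selections limit bias from growth. After deep sequencing, whole peptides are ranked by their frequency in the eluate divided by their frequency in the input. Reproducible hits require ELISA confirmation, since even highly enriched clones may bind weakly. Selectivity is finally established with synthetic peptides on the intended support, with earlier leads included because a change of format can reverse rankings.

The evidence for this spacer is confined to one peptide in one vector, blocked with milk. Shortening alters length, tag composition and the amber codon together, so the cause remains unresolved and each new peptide needs the paired titration. A minimal spacer will not rescue intrinsic stickiness and may not suit folded domains or recessed sites.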